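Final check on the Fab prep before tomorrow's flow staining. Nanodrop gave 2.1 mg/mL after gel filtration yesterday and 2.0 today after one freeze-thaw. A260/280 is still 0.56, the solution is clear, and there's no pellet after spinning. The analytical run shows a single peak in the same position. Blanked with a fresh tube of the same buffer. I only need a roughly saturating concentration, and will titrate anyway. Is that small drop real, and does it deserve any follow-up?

No, the drop is unlikely to be real, and it needs no follow-up. A difference of 0.1 mg/mL is about 5%, which is ordinary variation between Nanodrop readings on different days with different blanks, especially with values rounded to one decimal place. Even a true loss of that size would be invisible in a twofold or threefold titration.

The other checks agree. A clear solution, no pellet and an unchanged single peak give no sign of aggregation, and an A260/280 of 0.56 is right for clean protein. I'll call it 2.0 mg/mL and go ahead.

For tomorrow:

- At about 50 kDa, the Fab stock is roughly 40 µM. A 1:100 dilution gives 20 µg/mL, or 400 nM, which is a sensible top point for eight threefold dilutions.
- I'll use the lowest concentration comfortably on the plateau. If the signal is still climbing at the top, I'll extend to 50 or 100 µg/mL, since a monovalent Fab can need more than its parent IgG.
- I'll keep the cells cold, wash quickly and read promptly, because Fabs can dissociate during washes. If I use a secondary, it must recognize Fab or light chain rather than Fc.

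The thawed tube can stay at 4 °C overnight, with no need to refreeze it.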